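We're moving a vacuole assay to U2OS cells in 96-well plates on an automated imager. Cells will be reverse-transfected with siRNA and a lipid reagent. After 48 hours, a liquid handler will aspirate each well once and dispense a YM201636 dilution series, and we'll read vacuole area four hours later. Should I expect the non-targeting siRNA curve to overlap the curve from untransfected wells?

Think about what is still in each well when the drug arrives. Liquid handlers leave some volume behind to spare the monolayer, so each addition mixes with a little of the last. If the two are incompatible, the concentration on your plate map overstates what the cells get, and only in wells with that history.

Your siRNA wells will retain some transfection mixture, and YM201636 has been observed to come out of solution readily with various transfection reagents. I would therefore suspect a noisier non-targeting curve, shifted towards higher doses, which could be misread as transfection making cells resistant. I can't promise a shift or give its size. The cause is unknown, and the observation may not extend to your reagent and format. Equally, waiting 48 hours isn't known to prevent it.

Program at least three washes with warm, drug-free complete medium before dosing, for every well, without letting the cells dry. Make the dilutions in fresh medium, using reservoirs that haven't held transfection reagent, and establish the U2OS dose range on washed cells.

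Don't pass a plate just because vacuoles appear. HeLa cells show mild ones at 100 nM, so considerable loss could go unnoticed. Add mock-transfected wells, whose curve should match the untransfected one if delivery is equal, and search the images for particles missing from transfected vehicle wells. If either check fails, increase the wash cycles before increasing the concentrations.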